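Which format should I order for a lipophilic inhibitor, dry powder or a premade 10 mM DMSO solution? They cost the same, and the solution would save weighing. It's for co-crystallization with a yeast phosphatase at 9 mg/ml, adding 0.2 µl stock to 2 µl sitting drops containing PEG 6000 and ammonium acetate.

The choice fixes which solvent carries your compound into water. Once diluted, a carrier may no longer keep an oily substance dissolved, however good the stock looks. Your drops must hold about 0.9 mM inhibitor, and if they can't, buying only solution leaves you tempted to cut the dose and sacrifice occupancy.

Order powder. With a kinase, inhibitor added from DMSO can precipitate enough to prevent crystals that another vehicle allows, and your phosphatase system might behave similarly. Dissolve a little in DMSO and look for precipitate in protein-free drops. Alongside it, test 10 mM compound in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, also at 0.2 µl per drop. Its benefit probably comes from micelles and is unproven for your enzyme, so include vehicle-only additions to protein before dissolving the remaining powder.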